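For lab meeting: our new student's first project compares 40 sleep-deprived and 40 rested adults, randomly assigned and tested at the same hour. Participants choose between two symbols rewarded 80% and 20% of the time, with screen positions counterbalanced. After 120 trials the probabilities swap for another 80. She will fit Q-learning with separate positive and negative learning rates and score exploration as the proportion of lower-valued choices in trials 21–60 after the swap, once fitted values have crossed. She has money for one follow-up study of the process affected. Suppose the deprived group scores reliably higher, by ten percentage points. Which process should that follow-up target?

The score counts choices of whichever symbol the fitted model values less. In trials 21–60 after the swap, once the values have crossed, that will usually be the symbol that used to pay 80%. The question is therefore what could make deprived participants choose the former winner more often.

Random assignment and testing at the same hour deal with baseline differences and time of day, while counterbalancing prevents a side preference from favouring one symbol. Slower learning is partly handled by fitting separate learning rates and waiting for the crossing, although fitted values are only as good as the model.

Deliberate exploration would raise the score, but so would perseveration, in which a participant keeps choosing a symbol practised for 120 trials despite its recent outcomes. The model has no term for choice history, so such a habit can be counted as exploration or distort the learning rates. Attentional lapses, a characteristic effect of sleep loss, would also raise it. With two options, a random response selects the lower-valued one half the time. Starting from a 10% baseline, responding randomly on a quarter of trials would produce the entire ten-point increase. Reliability of the group difference cannot separate these explanations.

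They do make different predictions for data already being collected. Perseveration predicts runs on the former winner, persisting through losses, with no excess errors late in the first phase. Lapses predict scattered errors in both phases, often with unusual response times. Information seeking predicts sampling that increases with uncertainty about the neglected symbol, though this task tests that only weakly.

The ten-point result alone therefore identifies no process, and funding an exploration study on it carries a serious risk of pursuing the wrong one. The student should hold the money and first compare models containing perseveration, lapse and uncertainty terms across all 200 trials, checking by simulation that they can be distinguished. The follow-up should target whichever process accounts for the group difference, or be designed to separate them if these data cannot.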